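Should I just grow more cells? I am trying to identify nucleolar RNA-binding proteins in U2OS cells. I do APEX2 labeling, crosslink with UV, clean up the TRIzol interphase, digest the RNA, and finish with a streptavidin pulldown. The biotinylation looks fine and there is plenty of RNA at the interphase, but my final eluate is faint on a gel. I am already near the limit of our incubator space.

Change the crosslinker before adding dishes. The likely trouble is that UV attaches only a small proportion of the proteins sitting on each RNA. That is enough to bring the RNA to the interphase, but it leaves little protein to survive two enrichments.

Do your APEX2 reaction first, as labeling fixed cells blurs the spatial information. Then give the cells 10 minutes in 0.1% formaldehyde in PBS at room temperature and 5 minutes in 125 mM glycine. Carry on with three phase separations, RNase digestion, recovery from the final organic phase, and your pulldown. You should get substantially more protein.

Measure the improvement by loading equal fractions of fixed, irradiated, uncrosslinked and no-RNase samples. You want SRSF1 and hnRNP C to appear only after digestion, without histone H3 or actin. That check matters because the supporting evidence is a small marker panel in HEK293T cells. Do not assume a stronger fix would stay as clean.

Some hits may be indirect partners, so return to UV when you need to show that a particular protein contacts RNA.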